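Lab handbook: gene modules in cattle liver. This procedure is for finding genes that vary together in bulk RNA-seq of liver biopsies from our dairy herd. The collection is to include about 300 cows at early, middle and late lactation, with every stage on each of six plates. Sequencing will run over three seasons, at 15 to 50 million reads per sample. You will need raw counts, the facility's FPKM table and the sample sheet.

1. Screen the FPKM table before building modules. In human tumours, many genes' counts are not proportional to library size (total reads), so scaling leaves or creates trends. Tumour cohorts pooled across periods of very different depth show false correlations and miss real ones, and should be corrected with RUV-III by default. For cattle liver, the size of such errors and the gain from correction are not established, so the screen comes first.

2. Calculate each gene's Spearman correlation with raw library size. Work gene by gene, because dependence can persist behind a clean PCA plot.

3. Shuffle library sizes among cows many times and recalculate. This shows the spread expected by chance. An observed spread wider than nearly all shuffles indicates dependence on library size or something tracking it. A pass does not exclude other artefacts, so note any changes in flow cell chemistry before continuing with FPKM.

4. If there is dependence, try RUV-III, which estimates library-size and batch variation together and subtracts it from each gene. Give it log raw counts and control genes that reflect unwanted variation but little biology, so that it learns what to remove.

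5. Build pseudo-replicates, on which the correction rests. Average each lactation stage within every plate holding at least two or three such cows, and treat same-stage averages as replicates across plates. Their biology is roughly alike, so their differences expose technical variation.

6. Where a plate holds at least 12 cows of one stage, you can also pair the average of the three largest libraries with that of the three smallest. This adds a depth contrast within the plate.

7. Vary the number of factors removed, repeating steps 2 and 3 and inspecting known lactation-stage differences, because removing too much can erase biology. When dependence falls and those differences survive, build the modules from that corrected table.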